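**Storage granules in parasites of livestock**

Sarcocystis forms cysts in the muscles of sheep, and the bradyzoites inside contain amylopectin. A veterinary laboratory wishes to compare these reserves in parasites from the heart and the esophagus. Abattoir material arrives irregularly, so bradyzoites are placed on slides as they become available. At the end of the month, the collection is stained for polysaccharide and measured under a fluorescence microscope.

Parasite smears are customarily fixed in methanol, but this habit may sacrifice the very signal being measured. In the related parasite Toxoplasma, methanol fixation with storage at −20 °C leaves periodic acid–Schiff fluorescence subdued. Relative patterns are retained, yet a fixed threshold reports less amylopectin. The familiar argument for alcohol, that it prevents glycogen from escaping into water, has little force for an insoluble granule.

The better starting procedure is to immerse each fresh slide in 4% paraformaldehyde in phosphate-buffered saline for 30 minutes, then keep it in plain buffer at 4 °C. Parasites from both tissues must share this treatment, as well as the same staining times and camera settings.

Applying the rule to Sarcocystis is an inference, and even in Toxoplasma the size and cause of the loss are undetermined. The laboratory should therefore prepare replicate slides from one specimen, preserve some by each route, and compare their brightness. Further replicates will reveal whether a month in buffer alters the reading. The recommendation should not be extended to the soluble glycogen of the surrounding muscle.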